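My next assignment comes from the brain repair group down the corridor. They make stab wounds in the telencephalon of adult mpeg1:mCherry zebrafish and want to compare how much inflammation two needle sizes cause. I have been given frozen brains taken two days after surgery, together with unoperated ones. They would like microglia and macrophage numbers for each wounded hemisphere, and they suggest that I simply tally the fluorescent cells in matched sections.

What gives me pause is the adult retina. There this reporter labels practically all leukocytes at rest, yet misses many apparent macrophages in the first days after tissue destruction. That evidence comes from a single lesion model, so I must check whether brain behaves similarly. Unoperated animals cannot settle it. If the bigger wound draws more unlabelled cells, a red tally would hide part of the difference between needles.

I will therefore immunolabel L-plastin, counterstain with DAPI, and count all L-plastin-positive cells with intact nuclei, whatever their red signal. Three or four non-consecutive sections at matched levels should serve for each brain. I will compare counts per hemisphere section, since oedema could distort densities per area.

For each needle and for unoperated fish, I will work out the missed fraction as one minus the proportion of L-plastin cells expressing mCherry.

A stab may also admit neutrophils, so flanking sections get Mpx and H&E. I will look for segmented nuclei versus debris-filled macrophages, and remove any substantial neutrophil contribution before calling the remainder microglia and macrophages.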